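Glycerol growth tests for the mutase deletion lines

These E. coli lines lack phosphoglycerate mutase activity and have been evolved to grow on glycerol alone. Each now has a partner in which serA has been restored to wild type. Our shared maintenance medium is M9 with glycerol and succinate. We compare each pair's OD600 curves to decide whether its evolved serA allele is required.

1. Recover and preculture both partners on M9 with 40 mM succinate and about 5 to 10 mM xylose. The glycerol in our maintenance medium can enrich fresh serA mutants, which persist through washing and disguise a real requirement.
2. Use about eight separate colonies, since one starter spreads its mutants to every well.
3. Wash, transfer to glycerol, and watch each culture for at least five days. Sequence serA fully in growers, because many substitutions can restore growth.
4. Run the old preculture medium alongside at first, as xylose is unproven in these lines.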